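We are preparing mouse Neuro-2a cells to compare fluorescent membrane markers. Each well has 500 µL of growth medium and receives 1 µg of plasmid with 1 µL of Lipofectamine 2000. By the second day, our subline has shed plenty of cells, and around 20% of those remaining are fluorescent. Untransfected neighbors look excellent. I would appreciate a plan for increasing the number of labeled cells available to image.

Most people would begin by omitting antibiotics and keeping serum present. Those are reasonable precautions, but lipofection can still activate caspases, and a sensitive line can lose over half its cells to apoptosis. I would target that process directly, since doing so can also increase the share of cells expressing the marker.

Prepare Q-VD-OPh, a pan-caspase inhibitor, at 50 mM in DMSO. Give each well 1 µL, for 100 µM, 20 minutes ahead of the complexes. Above all, leave it on until imaging or 48 hours, whichever is sooner, and supplement any replacement medium.

The limited evidence is from human cancer cells, so verify the effect in your mouse line. Set up triplicates at 10, 30 and 100 µM, plus matched DMSO and untransfected wells. Collect shed cells along with attached ones, stain for viability, and count the living fluorescent cells. Choose the smallest dose giving the full benefit, and confirm reduced PARP cleavage. Leave the inhibitor out if you later use these markers to follow apoptosis or caspase-dependent neurite remodeling.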